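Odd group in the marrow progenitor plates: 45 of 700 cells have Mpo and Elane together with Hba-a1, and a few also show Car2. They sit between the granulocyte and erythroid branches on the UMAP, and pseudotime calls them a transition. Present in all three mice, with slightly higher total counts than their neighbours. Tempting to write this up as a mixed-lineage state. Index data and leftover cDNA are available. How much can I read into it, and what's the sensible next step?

I wouldn't read a mixed-lineage state into it yet. My best bet is granulocyte progenitors with erythroid material attached or sorted alongside them, which fits the higher counts. Free globin RNA is next, especially where Hba-a1 appears alone, and a real intermediate comes third. Mixtures naturally land between branches, pseudotime connects them, and a preparation artefact would recur in all three mice.

I'd go in this order:

1. Check the index data today. Compare the 45 with both branches for pulse width, area versus height, and Ter119 or CD71 if stained. High width or positions at the singlet gate's edge favour doublets, although a small attached red cell can escape detection.
2. Map them onto the plates. Globin in blanks or unrelated cells suggests background RNA, while proximity to erythroid wells or shared indices suggests carryover or index hopping. Remaking a few libraries from leftover cDNA with unique dual indices tests for problems after cDNA synthesis, but neither that nor qPCR can exclude two cells in the original well.
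3. Look for a coherent programme. Remove globins, recluster, and check Gata1, Klf1 and Epor alongside Cebpe and Gfi1. Car2 is weak evidence because early progenitors also express it. Then compare the group with simulated mixtures of your own granulocyte and erythroid cells. A real state is more credible if it has features that those mixtures can't reproduce.
4. If the group survives, sort again with about 2 mM EDTA, an extra wash, Ter119 exclusion and both forward and side scatter singlet gates. Confirm Elane and Klf1 within individual cells by RNA FISH. Claiming bipotency would also require single-cell cultures that produce both lineages.

If they look like doublets, exclude them, or if it's only background globin, keep them without those genes. Rerun pseudotime either way, because a false bridge can distort the branch point for the other 655 cells.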